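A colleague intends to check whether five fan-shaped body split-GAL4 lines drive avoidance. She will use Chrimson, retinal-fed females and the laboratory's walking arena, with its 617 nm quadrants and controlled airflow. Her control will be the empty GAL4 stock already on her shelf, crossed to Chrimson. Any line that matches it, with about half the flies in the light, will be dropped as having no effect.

**Review:** This plan could discard the very lines she wants. Empty GAL4 flies are not drawn to red light, but empty split-GAL4 flies in these conditions are. A split line that divides evenly may therefore be driving avoidance.

She should cross empty split-GAL4 to the same Chrimson stock, treat the offspring identically and alternate them with her lines in the same arena. Each result is then the line's mean preference minus that control's mean. Replace the control before starting, and keep lines falling reliably below it for follow-up.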